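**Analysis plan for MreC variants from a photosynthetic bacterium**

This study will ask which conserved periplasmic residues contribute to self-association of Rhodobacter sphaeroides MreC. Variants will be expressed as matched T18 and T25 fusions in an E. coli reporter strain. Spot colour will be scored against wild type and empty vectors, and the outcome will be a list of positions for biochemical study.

Full-length positives will not automatically be scored as unaffected, because some E. coli MreC mutants retain that signal while losing it as isolated domains. Since this is unconfirmed in Rhodobacter, wild type and several predicted interface variants will first be tested both anchored and as anchor-free cytoplasmic domains.

Matching losses will favour anchored fusions, and an absence of losses will prompt more variants. Domain-only losses, with wild type positive in both formats, will commit the screen to domains. As degradation or misfolding could also abolish signal, all domain negatives will undergo immunoblotting and full-length crosslinking.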